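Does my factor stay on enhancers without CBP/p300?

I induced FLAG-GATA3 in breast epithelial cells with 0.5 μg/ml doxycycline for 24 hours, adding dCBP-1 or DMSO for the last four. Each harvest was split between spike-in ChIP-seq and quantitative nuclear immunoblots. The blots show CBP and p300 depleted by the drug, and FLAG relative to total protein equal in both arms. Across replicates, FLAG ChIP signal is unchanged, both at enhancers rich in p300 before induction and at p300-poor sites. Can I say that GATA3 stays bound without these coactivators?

Yes, you can, for the four hours you tested.

A flat result like this becomes doubtful when the drug changes how much tagged protein the cells contain. Even a short exposure to a CBP/p300 degrader can raise expression from a doxycycline-inducible construct, and the extra molecules can hold ChIP signal steady while each binds less well. A spike-in would not correct that. The remedy in that case is to titrate doxycycline separately in the treated arm and repeat the ChIP at matching protein levels.

Your nuclear FLAG levels are already equal, however, and you measured them in the very harvests used for ChIP. There is no surplus protein to conceal a loss, so keep 0.5 μg/ml in both arms and use your ordinary spike-in comparison.

Show the blots beside the signal at both classes of site, and report that CBP/p300 is largely dispensable for maintaining GATA3 occupancy over this interval. Keep the word "maintaining", because GATA3 had twenty hours to accumulate and bind before the degrader arrived.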